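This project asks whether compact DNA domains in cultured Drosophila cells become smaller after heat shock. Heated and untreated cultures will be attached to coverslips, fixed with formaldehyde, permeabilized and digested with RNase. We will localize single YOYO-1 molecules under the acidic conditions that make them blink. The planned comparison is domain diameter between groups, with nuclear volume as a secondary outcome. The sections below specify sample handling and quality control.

Sample handling. Both groups will acidify slowly in their sealed chambers. A quick switch to pH 3.6 can cost fixed human nuclei about two fifths of their volume in minutes, even with almost no salt present. Similar contraction here could be mistaken for compaction, and sudden acidification also yields fewer localizations.

After staining (about 12 nM, 45–60 minutes) and washing, cells will receive newly prepared PBS containing glucose oxidase at 0.5 mg/ml, catalase at 40 µg/ml and glucose at 10%. Gluconic acid will accumulate over three to five hours while we read pH in a companion chamber. Acquisition, at 1–2 kW/cm² near 490 nm, will begin when brightness has dropped to roughly 20% and single flashes are distinct.

Quality control. The shrinkage figure is weakly supported and may not hold for fly cells, so we will apply no fixed correction. Each group will receive a 12-minute EdU pulse, labeled in a separate color after fixation. Paired confocal stacks will test whether acidification changes volume, focus number or nearest-neighbor spacing. Agreement will support preservation at confocal resolution only.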